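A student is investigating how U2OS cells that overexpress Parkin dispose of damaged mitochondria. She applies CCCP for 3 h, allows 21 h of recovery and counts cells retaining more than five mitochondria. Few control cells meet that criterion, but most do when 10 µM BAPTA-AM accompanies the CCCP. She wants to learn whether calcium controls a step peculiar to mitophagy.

Measure general autophagic flux across chelator doses before interpreting these counts.

**Question 1. How should she make that measurement, and why?**

She should treat cells with vehicle or 2.5, 5 or 10 µM BAPTA-AM, each with and without CCCP, matching the loading conditions of her clearance assay. Each of these eight conditions needs two wells, one of which receives 200 nM bafilomycin A1 for about the last 2 h of the pulse. After blotting for LC3 and normalizing to a loading control, she calculates:

Flux = LC3-II with bafilomycin − LC3-II without bafilomycin.

The pairing matters because abundant LC3-II can mean either brisk production or failed breakdown. She needs the answer because 10 µM BAPTA-AM can halt the degradation pathway that all autophagic cargo shares, which would produce her result without any mitophagy-specific role for calcium.

**Question 2. Which concentration should she carry forward?**

She should choose one whose flux remains close to vehicle, both with and without CCCP, and repeat her counts there. A modest block with preserved flux says more about specificity than a complete block without it. A sensible candidate is 5 µM, but that guidance comes from just one other line, Parkin-expressing RPE1. She should replicate her blots and examine the uncertainty, since a nonsignificant difference does not prove that flux is intact. If every dose that inhibits clearance also reduces flux, this reagent cannot settle her question.

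**Question 3. If inhibition persists at an acceptable dose, how can she strengthen her conclusion?**

She can film fragmentation, Parkin recruitment and perinuclear clustering to find the affected stage. She can also test equimolar EGTA-AM, which has similar affinity but binds calcium far more slowly. Sensitivity to BAPTA alone points toward brief, local signals without ruling out off-target actions. Finally, she should seek genetic support by knocking down the mitochondrial calcium uniporter or all three IP3 receptors at once, as removing one isoform can miss the effect.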